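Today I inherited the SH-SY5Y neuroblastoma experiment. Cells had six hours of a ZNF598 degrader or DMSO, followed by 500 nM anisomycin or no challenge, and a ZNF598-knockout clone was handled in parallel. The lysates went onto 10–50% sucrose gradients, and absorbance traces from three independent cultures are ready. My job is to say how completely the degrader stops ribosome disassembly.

A working degrader should keep polysomes higher and both 60S and 80S lower under anisomycin. I should not expect halfmers to disappear, because knockouts still make them. Counting them would hide inhibition, so they get their own plot.

I will convert the three regions to fractions of total ribosomal absorbance and subtract unchallenged values to obtain Δ. Each gives percentage inhibition as 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout). I will average those with control separation well above noise, checking their agreement because the supporting evidence comes from deletion rather than acute degradation.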